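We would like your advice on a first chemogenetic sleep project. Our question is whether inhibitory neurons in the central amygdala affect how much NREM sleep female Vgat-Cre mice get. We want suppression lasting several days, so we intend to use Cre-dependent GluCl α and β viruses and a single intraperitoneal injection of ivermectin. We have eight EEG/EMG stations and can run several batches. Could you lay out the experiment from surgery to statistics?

Build the experiment around mice that get ivermectin but have no working channel. In male DAT-Cre mice, 10 mg/kg i.p. increases wakefulness and reduces NREM and REM sleep without functional GluCl, and a comparison with vehicle alone would count that as silencing. With your different sex, line and target cells, both that risk and the effective dose need checking.

1. Randomly assign littermates to receive both viruses or the β virus alone. Use the same coordinates and electrodes, allow equal time for expression, and put both groups in every batch.

2. Screen 5 mg/kg in β-only females, recording from 24 hours before the injection. In the DAT-Cre males, this dose changes sleep when midbrain dopamine neurons carry both subunits, yet does not detectably disturb controls over 48 hours. If it disturbs your controls, try less, but confirm that the cells are still inhibited, since 2.5 mg/kg has no detectable sleep effect in those males even with the complete channel.

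3. Give both groups vehicle and then, in a later session, ivermectin. Hold the solvent, volume and circadian time constant.

4. Record everyone for four days after each injection, or longer if you will analyse longer. The dopamine phenotype extends to day four, so two uneventful days in controls are not enough.

5. Inspect the β-only data. A change in the same direction as your phenotype could account for part or all of it, while an opposite change could be hiding some. Where you see none, check that the confidence interval rules out an effect as big as the one you want to claim.

6. Calculate each mouse's NREM time after ivermectin minus its NREM time after vehicle. Subtract the β-only mean from the two-subunit mean.

7. Test the group × treatment interaction in a model with repeated measures on each mouse, and base your conclusion about the amygdala neurons on that test and the estimate from step 6.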